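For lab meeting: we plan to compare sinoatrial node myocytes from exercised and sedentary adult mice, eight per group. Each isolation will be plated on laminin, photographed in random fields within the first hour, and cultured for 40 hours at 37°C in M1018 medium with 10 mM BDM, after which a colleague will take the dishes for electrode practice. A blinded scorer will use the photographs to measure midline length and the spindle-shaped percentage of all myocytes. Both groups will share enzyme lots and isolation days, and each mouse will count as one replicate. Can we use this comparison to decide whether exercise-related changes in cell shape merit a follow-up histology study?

Your measurements come from photographs taken within the first hour, so only what happens up to then can mislead you. Adult myocytes do change shape in culture, and BDM affects contraction, but neither the 40 hours of culture nor your colleague's electrode practice can alter those images. Any brief BDM exposure before photography is common to both groups.

Isolation deserves more thought, because digestion can shorten cells and destroy fragile ones. Sharing enzyme lots and isolation days keeps batch variation from lining up with exercise. Random fields and blinded scoring deal with selective measurement, midline length accommodates curved cells, and counting each mouse once prevents hundreds of cells from inflating your sample size.

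The most plausible way you could be misled is if exercise changes which cells you recover. Altered connective tissue might release spindle cells more readily, or the preparation might include a different share of neighbouring atrial myocytes, shifting both measures without any cell changing shape. That would matter if you were claiming remodelling in the intact node. However, ordinary variation in dissection will mostly appear as scatter between mice, and nothing you describe suggests a large systematic difference in recovery. Histology is also exactly the study that would distinguish selective recovery from real remodelling, so your next step already addresses it.

You could also miss a real effect. Eight mice per group gives good power for a difference of about one and a half between-mouse standard deviations, so subtle changes may escape you. That is reasonable for a screen asking whether there is a change large enough to pursue, and the interval around your estimate will show what remains possible.

Yes, you can go ahead as planned. The comparison carries little risk of misdirecting a decision about follow-up histology.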